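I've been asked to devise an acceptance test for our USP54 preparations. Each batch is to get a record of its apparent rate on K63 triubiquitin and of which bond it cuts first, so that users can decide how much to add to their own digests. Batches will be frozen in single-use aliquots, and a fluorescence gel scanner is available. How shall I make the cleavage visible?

Repeated thawing would be the obvious threat to consistency, but single-use aliquots remove it.

To tell the bonds apart I need an end label, which means that my test will contain an ingredient that the users' digests lack. When such an ingredient affects an enzyme, the test describes the two together. Repeating it reveals nothing, since every run has the same bias.

My easiest option would be a tetracysteine tag with FlAsH, but that dye impairs USP54. Perhaps the arsenical reaches its catalytic cysteine or zinc sites, though nobody can yet say. Good batches would look weak, and I would either reject them or tell people to add too much. Raising the enzyme until the test looked healthy would merely bury the error.

I'll therefore build the standard substrate with one C-terminal cysteine on the proximal ubiquitin, and label it with TAMRA–maleimide: 1.1 equivalents, in PBS with 1 mM TCEP, for an hour at room temperature. After quenching with 5 mM DTT, I'll clear the dye by dialysis and size exclusion. Then I'll run labeled and unlabeled chains at 3 µM with 300 nM enzyme, and compare them by Coomassie. Only if they agree will I write a final enzyme concentration into the test.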